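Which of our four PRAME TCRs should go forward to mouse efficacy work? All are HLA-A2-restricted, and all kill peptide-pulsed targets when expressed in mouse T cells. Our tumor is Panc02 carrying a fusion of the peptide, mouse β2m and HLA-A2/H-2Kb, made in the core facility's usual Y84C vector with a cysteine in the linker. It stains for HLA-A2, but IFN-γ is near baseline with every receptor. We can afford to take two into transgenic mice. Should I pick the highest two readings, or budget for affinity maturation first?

Do neither yet, because those readings probably reflect the target cells. An A2/Kb single-chain trimer made with mouse β2m and a disulfide trap can be invisible to a perfectly good TCR. Antibody staining does not establish recognition, so you could be ranking noise or improving receptors that already work.

Replacing the trap with Y84A while keeping mouse β2m can give the same blank result. Expressing full-length PRAME beside the heavy chain is also uncertain, since mouse cells may process or load the epitope poorly. I would proceed as follows.

1. Rebuild with human β2m, wild-type tyrosine 84 and H74L, numbered on the mature chain. Place the epitope immediately after the human β2m leader. Follow it with a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the chimeric heavy chain with its membrane anchor.
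2. Make a matching line with an irrelevant epitope, and verify surface human β2m on both.
3. Recheck each T-cell batch on pulsed Panc02 expressing untethered A2/Kb, pretreated with IFN-γ if HLA is dim. This distinguishes bad effectors from a bad construct.
4. Pilot cytotoxicity and cytokine assays on both new lines. Read some supernatant undiluted, as the signal may be small.
5. If only pulsed cells work, alter β2m species and groove substitutions one at a time, keeping whichever gives a specific response. The recommended features were introduced together, so H74L might be unnecessary, and support extends to just one epitope and TCR family.
6. Once recognition is established, compare your candidates alongside an almost nonbinding receptor. If that also responds strongly, antigen abundance on this line may be hiding real differences.
7. Check engineered against parental tumor growth in the transgenic mice. Human β2m does not necessarily provoke rejection.

Then advance the two with the best specific activity. Test them separately on cells that naturally express PRAME and HLA-A2, because no trimer assesses processing.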